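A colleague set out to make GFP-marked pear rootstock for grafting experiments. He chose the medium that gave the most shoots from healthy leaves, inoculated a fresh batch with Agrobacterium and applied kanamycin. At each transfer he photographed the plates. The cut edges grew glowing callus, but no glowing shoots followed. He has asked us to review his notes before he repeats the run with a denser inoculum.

Compare shoot media again on inoculated leaves under selection, and include a different auxin. The glowing callus shows that gene delivery works, and extra bacteria may only add necrosis. The original comparison identified what healthy leaves need, which may differ from what infected, selected cells need. Even closely related auxins can behave differently, so adjusting the present one is not enough.

Keep the basal salts and leaf type. Test indole-3-acetic acid and indole-3-butyric acid separately, from 0.1 to 0.5 mg/L in 0.1 increments, across several cytokinin levels around the current one. Wider spacing could skip a narrow response. Leave explants on their assigned hormones from preculture through shoot formation, and include the old recipe and an uninoculated selection control.

Use about 150 explants per medium to be reasonably sure of detecting a 2% rate, spread across infection batches and at least four plates. Judge by independent fluorescent shoots per inoculated explant.

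This advice rests on limited grapevine evidence, so the pear plates must decide both the auxin and its dose.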